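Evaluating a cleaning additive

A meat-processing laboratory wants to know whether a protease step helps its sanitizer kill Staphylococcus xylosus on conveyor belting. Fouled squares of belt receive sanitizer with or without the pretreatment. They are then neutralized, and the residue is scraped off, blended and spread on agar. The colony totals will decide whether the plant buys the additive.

Each colony represents a particle, which may hold many living staphylococci even after blending. A protease that fragments these particles raises the colony yield per survivor. Halving the viable cells per particle conceals a halving of survivors, so unchanged or increased totals cannot justify rejection.

Include protease-only and untreated squares, and count the rinses too. An increase with protease alone suggests fragmentation. Inspect every blended suspension microscopically. Where clumping differs, sonicate all groups gently until counts plateau and particle sizes agree, checking that a dispersed culture tolerates the procedure. Judge killing from those counts.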